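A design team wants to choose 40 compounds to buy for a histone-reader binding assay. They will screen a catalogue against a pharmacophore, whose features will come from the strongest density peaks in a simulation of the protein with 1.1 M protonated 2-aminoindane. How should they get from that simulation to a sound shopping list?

**What must precede picking peaks?**

They must check bulk mixing, since clumps could masquerade as features. Charge is no guarantee: protonated isoindoline layered around protein mixes unevenly near 1 M in GAFF2/TIP3P.

**How do they check their own probe?**

They simulate about 20 ns from random positions at 1.1 M, with only water and counterions, watching for lasting clusters.

**What follows?**

A well-mixed probe stays unchanged. Otherwise, they first try an uncharged ring-centre dummy repelling only its counterparts (Rmin = 12 Å, ε = 0.0001 kcal/mol), tested in matched runs. They then take screening features from a protein run whose bulk is even.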